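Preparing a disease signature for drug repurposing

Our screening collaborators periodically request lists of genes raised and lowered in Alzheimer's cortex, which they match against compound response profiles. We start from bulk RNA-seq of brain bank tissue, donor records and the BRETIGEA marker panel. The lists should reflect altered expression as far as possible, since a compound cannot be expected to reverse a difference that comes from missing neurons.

1. Start with five cell types: neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. The panel also offers oligodendrocyte progenitors (OPCs), but those markers share little signal in cortex. Software scores them regardless, so accepting everything adds an unreliable covariate.

2. Check marker agreement. For each of the six types, take the top 100 markers, a convenient number, and compute their median pairwise Pearson correlation across samples. Expect around 0.1 for OPCs and 0.4–0.8 otherwise. Treat these as rough guides.

3. Check stability. Estimate composition from 50 markers chosen randomly from each top 500, using 25 from the top 250 for OPCs. Do this 100 times and correlate the runs. Exclude types that fail both checks. Do not substitute nested lists, whose overlap inflates agreement, or correlations between a score and its own markers, which are circular.

4. Score the retained types by BRETIGEA's singular value decomposition or by digital sorting. For digital sorting, use the median of linear-scale marker expression to restrain outliers.

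5. Fit `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`, where RIN is RNA integrity. Use expression not previously corrected for covariates, so that all terms are estimated together. If the estimates sum to one, omit a reference type to avoid redundancy.

6. Inspect the estimates for plausibility. Cases should have modestly lower neuronal and higher microglial values. These are relative shifts and do not count lost cells.

7. Run an unadjusted model for comparison. It tends to overstate neuronal decreases and glial increases while concealing the reverse. The effect of an OPC term on the results is unmeasured, so refit with it if you need to know.

8. Replicate the adjusted signature in another cohort before release. Attributing genes to a cell type requires further modeling, such as diagnosis-by-abundance interactions on the linear scale, and those findings replicate much less often.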